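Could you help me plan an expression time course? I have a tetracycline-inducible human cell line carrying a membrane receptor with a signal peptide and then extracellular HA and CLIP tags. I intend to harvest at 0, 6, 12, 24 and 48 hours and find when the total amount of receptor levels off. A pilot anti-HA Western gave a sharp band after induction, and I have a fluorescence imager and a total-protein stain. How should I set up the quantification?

The most important change is to probe with an anti-SNAP antiserum that recognizes CLIP. In this tag layout, anti-HA can fail to see mature, N-glycosylated receptor despite denaturation. Your sharp band could be a small immature pool, which might level off while the larger mature pool is still growing.

1. Alongside the time points, prepare parental cells, uninduced cells and a 24-hour culture that receives about 6 µM tunicamycin for its entire induction.
2. Extract in buffer with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Clear the extracts, warm them to 60–65 °C in reducing sample buffer without boiling, and separate them on a 4–12% Bis-Tris gel.
3. Probe with anti-SNAP/CLIP. If you hope to keep anti-HA, test it on identical lysates and accept it only if the band patterns agree.
4. Identify the bands on the anti-SNAP/CLIP membrane. Disregard those shared with parental cells. Tunicamycin blocks N-glycosylation, so it should replace the slower, mature species with a faster one. An antibody that never sees the mature band cannot show you its loss.
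5. Subtract background and plot (mature + immature) / total-protein signal against time. Read your plateau from this curve. Plot mature / (mature + immature) as well, since processing may change as receptor accumulates.
6. Confirm the trend another way. Near-saturating radioligand binding to membranes reports binding-competent receptor, and a cell-impermeant CLIP substrate reports surface receptor. Bright surface labeling with only an immature band on the blot points to a detection failure.

If the line also expresses a SNAP-tagged protein, run cells expressing each construct alone to exclude overlapping bands.

Support for this problem is limited to qualitative blots with one construct and one anti-HA reagent, so step 3 tells you whether yours is affected. There is no correction factor that could rescue the pilot values.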